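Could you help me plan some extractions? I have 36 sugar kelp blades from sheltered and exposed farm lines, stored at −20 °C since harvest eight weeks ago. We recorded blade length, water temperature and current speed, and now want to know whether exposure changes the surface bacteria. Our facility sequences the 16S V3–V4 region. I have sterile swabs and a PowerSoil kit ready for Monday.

I would wash the bacteria off instead. Swabbing ruptures kelp cells, releasing chloroplast DNA that your primers amplify, and bead-beating soil kits can carry over more. Washing still works after freezing.

Thaw the blades, discard holdfasts and growth zones, and cut 1.5–5 g into similar pieces. Cover with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme biofilm remover, since buffer alone detaches little. Shake for two hours at 25 °C and 180 rpm. Clear debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C.

Try the bead-free QIAamp Fast DNA Stool kit first. With alginate-rich kelp, removing inhibitors matters more than yield, and barely measurable DNA may sequence well. Amplify undiluted, tenfold and hundredfold diluted extracts, purifying further if only dilutions work. Sequence reagent blanks too.

The evidence covers few species, so pilot triplicate pieces against swabs, comparing bacterial reads, chloroplast fraction and taxa shared across replicates. Then use one procedure for both exposures, because recovery methods shift abundances.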